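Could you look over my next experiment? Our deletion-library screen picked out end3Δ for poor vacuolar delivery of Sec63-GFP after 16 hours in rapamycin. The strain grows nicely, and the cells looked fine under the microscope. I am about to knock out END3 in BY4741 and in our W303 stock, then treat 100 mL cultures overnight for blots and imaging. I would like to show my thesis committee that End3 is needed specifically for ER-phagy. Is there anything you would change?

Remaking the knockout and repeating the screen is the natural plan, but it will probably leave you with too many dead cells to analyze. An end3 null should be sick and temperature sensitive. Your library copy's good health suggests that passaging selected a suppressor, which your remakes will lack even in the library's own background. Bigger cultures cannot help, because death confounds both reporter delivery and cleavage. Start building strains for acute depletion and an early readout now.

1. Spot the library strain, parents and fresh knockouts at 25 and 37 °C. If only the remakes are temperature sensitive, plan from their behavior. This suggests suppression without identifying a mutation, and library copies can differ.

2. Stain the remakes for dead cells at zero, three and 16 hours of rapamycin before scaling up. The evidence for death is qualitative, so you need your own numbers. Keep the overnight endpoint if they stay viable.

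3. Otherwise, put auxin-inducible degrons on End3 and its partner Pan1 in a strain expressing TIR1. Give 250 µM auxin for 90 minutes, confirm depletion by blotting, and add 200 ng/mL rapamycin. Alternatively, pretreat for 90 minutes with 250 µM CK-666 to inhibit Arp2/3, and confirm that patches are disrupted.

4. Shorten the assay too, since acute inhibition can still kill overnight. ER degradation is slow, so score the percentage of Atg11 puncta colocalizing with Atg40 at zero and three hours. Expect controls to rise about threefold and a defect to blunt that rise. Include vehicle controls and auxin-treated cells without degrons.

5. Colocalization covers only an early step, so measure 16-hour degradation in the milder myo5Δ, scs2Δ scs22Δ or osh2Δ osh3Δ mutants. Divide free GFP by free plus fused GFP, and normalize to wild type.

6. Confirm normal Pho8Δ60 activity or GFP-Atg8 cleavage before telling your committee that the defect is selective.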